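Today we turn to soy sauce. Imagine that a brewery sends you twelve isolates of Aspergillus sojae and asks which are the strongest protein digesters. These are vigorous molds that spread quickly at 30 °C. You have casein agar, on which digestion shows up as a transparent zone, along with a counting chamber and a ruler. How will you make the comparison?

Give the plates a week in the refrigerator between growing them and reading them. A fast mold can advance over the agar as quickly as its enzymes clear it, so straight from the incubator, even your best isolate may show no margin. Could you just look sooner? You may find very little, because young colonies have released little enzyme. At 4 °C, however, growth essentially stops, while the protease already in the agar goes on diffusing and slowly digesting. The clearing moves out beyond the colony.

Here is the procedure. Pour replicate plates to one depth, with one nitrogen source. Leave out nitrate if weak producers interest you, since it can erase their halos. Spot about 1,000 conidia on each plate and grow for three days at 30 °C. Mark the edges and take photographs. Then comes the essential part: seven days at 4 °C, protected from drying.

On day 10, flood the casein agar with 0.4 M trichloroacetic acid, wearing gloves and goggles. This precipitates undigested protein and ends the assay. Measure the colony diameter, C, and the outer clearing diameter, H. Report both, along with the halo width, (H − C)/2.

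These timings rest on thin evidence from A. oryzae, so photograph some pilot plates through the cold week. Colonies should stay at their marks, a known producer should clear beyond its edge, and uninoculated agar should remain opaque. Shorten the warm phase if free agar runs short, then use one schedule throughout. A mold that keeps spreading in the cold needs another assay, and one whose halo is already wide needs no chilling.

Finally, remember that this is a rough screen. A weak producer may clear skim milk yet leave casein unchanged, and chilling may favor enzymes that diffuse well or work in the cold. Before advising the brewery, assay supernatants at its process pH and temperature.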